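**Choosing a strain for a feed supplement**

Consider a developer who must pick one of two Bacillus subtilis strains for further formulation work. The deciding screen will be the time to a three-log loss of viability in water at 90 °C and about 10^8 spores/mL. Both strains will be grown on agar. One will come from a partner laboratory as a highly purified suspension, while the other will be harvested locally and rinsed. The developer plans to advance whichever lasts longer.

Put both strains through the same recorded cleanup before ranking them. In this kind of assay, crude plate-grown spores survive longer than purified spores from the same harvest. The local candidate could therefore win through its preparation alone, and the formulation budget could go to the wrong strain.

Why purity matters has not been settled. Leftover debris or protein may be protective, or handling may change the spores. No established factor corrects for it afterward. Nor can matching core water, calcium dipicolinate or germination rates show that two stocks are comparable, because resistance falls on purification without a detectable change in any of them.

The simplest course is to grow both strains on the same agar and process them identically. If the choice must instead rely on stocks of unequal purity, first test whether that inequality matters.

1. Raise two independent harvests of each strain.
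2. Divide every harvest, treating one part with the local rinse and the other with the partner's purification. Expect purification to add about a week to several days of testing.
3. Bring the parts to the same viable count, with the same preheating and time in storage.
4. Heat them in parallel in water at 90 °C, counting survivors in replicate until each passes three logs.
5. Read each three-log time from its curve, as curvature can spoil an estimate from the tenfold kill time.
6. Compare the two cleanups within each strain, and then compare the strains at equal cleanup.

If cleanup moves the times far less than the margin that would decide the choice, the original stocks can be compared. If the harvests disagree, test more before ranking. If cleanup moves the times beyond replicate variation, standardizing it is the first remedy to try, though survival in feed will still need checking in the actual process. Advance a strain for heat tolerance only if its lead persists when both candidates are prepared alike.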